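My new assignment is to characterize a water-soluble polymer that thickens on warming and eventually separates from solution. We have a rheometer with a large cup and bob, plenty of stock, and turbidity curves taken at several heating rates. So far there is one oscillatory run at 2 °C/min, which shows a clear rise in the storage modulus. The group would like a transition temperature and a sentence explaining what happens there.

My instinct is to subtract a little for the sample lagging behind the heater, but that could make things worse. The sensor lags too. Reading minus true temperature is approximately rate × (sample lag − sensor lag), so a sensor half a minute behind the liquid would put this run 1 °C low. That mechanism is only plausible, and other groups see mixed behavior, so I must establish the sign on our instrument. The turbidity trend cannot tell me, because it comes from different apparatus.

I will run 0.2, 0.5, 1 and 2 °C/min at 5 rad/s, loading fresh solution each time because associations linger. Then I will plot onset against rate and keep only the slow plateau, going slower if none appears. A thermocouple in the liquid will check any offset.

Once I have confirmed that the onset holds across 1–30 rad/s, I will report it as pre-gel association, which can precede both gelation and clouding. Claiming a gel point will take isothermal sweeps showing where tan δ stops depending on frequency.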